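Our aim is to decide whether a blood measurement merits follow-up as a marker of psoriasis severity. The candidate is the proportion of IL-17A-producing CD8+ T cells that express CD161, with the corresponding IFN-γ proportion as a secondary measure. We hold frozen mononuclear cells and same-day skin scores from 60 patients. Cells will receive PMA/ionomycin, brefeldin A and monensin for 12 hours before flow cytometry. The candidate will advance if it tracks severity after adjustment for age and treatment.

CD161 will be stained after permeabilization. This stimulation sharply lowers surface CD161, apparently by internalization, so conventional staining would understate both proportions. If the loss varies among patients, it could also obscure or create an association with severity.

**Sample processing**

1. Set aside unstimulated cells from every patient and handle them identically.
2. Apply viability dye, then stain surface CD3 and CD8.
3. Fix and permeabilize with a Foxp3/transcription factor buffer set, then block Fc receptors.
4. Incubate with anti-CD161 clone DX12, anti-IL-17A and anti-IFN-γ in permeabilization buffer for 30 minutes at 4°C. Any substitute clone or buffer requires separate validation.
5. Wash twice in that buffer and acquire.
6. Gate using permeabilized fluorescence-minus-one controls, and inspect a CD161-negative population within each sample for nonspecific binding.

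**Checks before the main run**

Support for this approach is limited, and the size of the bias is uncertain. For a few patients, we will split both stimulated and unstimulated cells between CD161 staining before fixation and after permeabilization. For each order, we will calculate:

Retention = stimulated CD161+ frequency ÷ unstimulated CD161+ frequency.

The later stain should give retention nearer one. Unstimulated cells should read similarly either way. A lower reading after permeabilization suggests epitope damage, whereas a higher one suggests background or an existing internal pool. If retention remains poor, we will examine cell death and shorten the stimulation.

**Endpoint and decision**

For each cytokine, the endpoint is the CD161+ cytokine-positive CD8+ count divided by the total cytokine-positive CD8+ count. We will regress skin score on this proportion, age and treatment, and base advancement on the IL-17A coefficient and its confidence interval.

The endpoint will be reported as combined surface and intracellular CD161. Recovery may be incomplete, and the signal may include new protein trapped by the transport inhibitors. Any claim about expression before activation would require sorting the cells before stimulating them.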